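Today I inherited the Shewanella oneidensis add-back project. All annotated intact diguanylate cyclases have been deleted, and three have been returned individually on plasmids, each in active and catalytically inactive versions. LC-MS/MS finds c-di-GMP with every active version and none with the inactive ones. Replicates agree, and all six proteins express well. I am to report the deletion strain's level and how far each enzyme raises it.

So far I can say that the enzymes produce c-di-GMP, but the baseline is undetermined. Inactive cyclases can make even a near-wild-type pool undetectable. Findings vary between laboratories, so I need to test this here. I will rerun the set with empty-vector deletion and wild-type strains under matched conditions, then subtract the empty-vector deletion value from each add-back. If a pool remains, I will look for cyclase pseudogenes with intact catalytic domains beyond their stops, express them, and delete any active candidates to see whether the pool falls.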